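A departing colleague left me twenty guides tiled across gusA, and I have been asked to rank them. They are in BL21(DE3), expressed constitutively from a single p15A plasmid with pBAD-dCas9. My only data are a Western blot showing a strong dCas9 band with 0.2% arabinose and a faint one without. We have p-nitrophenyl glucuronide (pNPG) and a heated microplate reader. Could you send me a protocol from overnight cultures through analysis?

Each rate you measure will reflect both how strongly the medium turns gusA on and how well the guide blocks it. Arabinose affects both. At 0.2%, it boosts dCas9 but also keeps GusA low, most likely by catabolite repression. Strong and weak guides then crowd together near the floor, and a control in the same medium sinks with them.

Your default should therefore be no arabinose. That faint band can represent enough dCas9 for about 100-fold knockdown.

1. Select a few pilot guides on the non-template strand, no more than about 500 bases from the start codon. Set up no-guide controls with and without pNPG, plus a gusA deletion if available.
2. Inoculate selective LB at 1:50 from overnights, with 1 mM pNPG except in the uninduced control. Add no sugar, and incubate for three hours at 37°C. Growth suffers at 2–5 mM pNPG.
3. Wash off accumulated color, measure OD600, and treat with SDS and chloroform. Permeabilizing bypasses the downstream transporter, which these guides also repress.
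4. Add 20 µL of cells to 80 µL of assay solution (1.25 mM pNPG, 20 mM HEPES, 150 mM NaCl, pH 7.5). Record absorbance at 405–410 nm once a minute at 37°C.
5. Fit the straight portion and calculate units = 1000 × slope per minute / (0.02 mL × OD600). Divide the induced control's units by each guide's units for fold knockdown.
6. If the no-guide controls are roughly 100-fold apart and good guides approach the uninduced value, run all twenty under these conditions.

If the pilot guides are uniformly weak, step arabinose up from very small amounts. A harmless concentration has not been established, so discard any that reduce no-guide activity. Expressing dCas9 from the glucuronide-responsive gusA promoter is another route to comparable repression.

Pilot again if you change strain, medium, or copy number, or split the system across two plasmids. If you later need repression to begin on cue, switch to a less leaky promoter.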